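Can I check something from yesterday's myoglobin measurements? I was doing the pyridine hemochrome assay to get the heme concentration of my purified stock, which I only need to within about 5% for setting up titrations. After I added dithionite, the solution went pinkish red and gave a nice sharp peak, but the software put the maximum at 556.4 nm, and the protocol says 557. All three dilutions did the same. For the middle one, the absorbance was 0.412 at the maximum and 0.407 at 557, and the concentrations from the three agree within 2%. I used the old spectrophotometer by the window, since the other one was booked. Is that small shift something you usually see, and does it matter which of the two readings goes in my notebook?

Yes, that small shift is normal, and your measurement is fine. The reduced pyridine hemochrome of heme b is commonly reported at 556 to 557 nm, and 0.6 nm is an ordinary calibration offset for an older instrument. A sharp peak and three dilutions agreeing within 2% are just what you want.

Use 0.412, because the extinction coefficient refers to the peak maximum, wherever your instrument places it. The two readings differ by only 1.2%, so either would meet your 5% requirement.

For the notebook:

1. Record the absorbance as 0.412 at 556.4 nm, and note which spectrophotometer you used.
2. Write down your protocol's extinction coefficient, since published values differ slightly. With the common 34.7 mM⁻¹ cm⁻¹ and a 1 cm path, the middle dilution contains 11.9 µM heme in the cuvette.
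3. Use the maximum for all three samples, multiply each concentration by its full dilution factor, including the pyridine reagent, and take the mean.

Myoglobin has one heme per molecule, so that mean is also your holoprotein concentration. There is no need to repeat anything on the other instrument before you set up the titrations.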